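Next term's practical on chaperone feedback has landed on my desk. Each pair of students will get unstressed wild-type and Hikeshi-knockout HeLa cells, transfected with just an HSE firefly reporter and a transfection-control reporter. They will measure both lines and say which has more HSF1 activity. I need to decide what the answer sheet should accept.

This reporter becomes awkward to interpret when the knockouts are given extra EGFP-Hsc70, which brightens it unless the fusion is directed to the nucleus. My students are adding only reporters, so that complication does not arise.

Hikeshi loss alone raises endogenous HSF1 targets too, and leaves the stability of cytoplasmic luciferase unchanged. The straightforward reading is therefore correct. I will have the class normalize to the transfection control, divide knockout by wild type, and expect roughly three- to fourfold. The answer sheet will say that the knockout has more HSF1 activity.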